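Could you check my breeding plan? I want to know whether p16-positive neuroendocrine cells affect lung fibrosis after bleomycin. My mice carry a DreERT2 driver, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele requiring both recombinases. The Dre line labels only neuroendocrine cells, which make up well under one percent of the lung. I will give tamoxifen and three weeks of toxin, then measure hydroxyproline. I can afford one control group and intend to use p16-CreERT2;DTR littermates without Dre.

Your planned control is the right one. Dropping the tissue driver causes trouble when that driver covers an abundant lineage, such as hepatocytes. A huge population is then left behind one possibly leaky stop, and repeated toxin may cause scarring that controls without the driver never experience.

Your Dre line reaches well under one percent of the lung, so it creates no such population. In injured lung, p16-CreERT2 can act in several much commoner cell types, and your control already includes any cells it leaves behind a single stop. It also matches the p16 knock-in, which could itself influence fibrosis.

Go ahead as follows.

1. Breed triple-allele mice and p16-CreERT2;DTR littermates, balancing the sexes between groups.
2. Give both groups the same bleomycin, tamoxifen and toxin schedules.
3. Confirm in sections that the p16-positive neuroendocrine cells are depleted.
4. Compare hydroxyproline, and score histology blind to genotype.

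Interpret the difference in the usual way, as the effect of ablation, and mention in your methods that the controls lacked Dre.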